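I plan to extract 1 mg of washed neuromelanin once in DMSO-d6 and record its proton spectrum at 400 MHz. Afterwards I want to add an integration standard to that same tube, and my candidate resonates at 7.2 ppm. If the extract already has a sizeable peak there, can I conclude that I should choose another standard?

An extract mixes a solid's own components with whatever was sitting on it, so the solid tends to get credit for too much. With neuromelanin, the 7.2 ppm peak belongs to loosely associated material, and anyone assigning pigment signals needs repeated extractions and diffusion data.

That error requires a claim about where a peak comes from, however, and you are making none. Your standard is going into the very tube you measured, where a contaminant would inflate its integral just as surely as pigment would.

So yes, choose another. Prepare your single extract as planned, stirring very slowly for 48 hours, and collect about 8,000 water-suppressed scans. Then pick a standard that resonates in an empty stretch of that spectrum.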